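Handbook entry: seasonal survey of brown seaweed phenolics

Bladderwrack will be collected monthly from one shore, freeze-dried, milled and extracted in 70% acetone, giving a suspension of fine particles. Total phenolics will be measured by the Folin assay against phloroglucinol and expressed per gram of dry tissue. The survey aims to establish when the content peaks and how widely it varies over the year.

Settle when to remove the particles before committing to a routine. In ethanol extracts of cloudy sea buckthorn juice, removing them before the reaction gives Folin values about a fifth to a third lower than filtering afterwards, and can flatten a trend. Whether seaweed in acetone does the same needs checking.

1. Store the dried material cold and dark, and select samples from each season, including the first and last collections. A single month cannot reveal a gap that changes over time.

2. Extract these identically and divide each suspension while it is well mixed, so that both portions start with the same solids. Confirm that the filter housings tolerate acetone.

3. Spin one portion at 4000 rpm for 10 min, filter through 0.22 μm Nylon 66, and react it in triplicate. This represents conventional preparation. Do not assume that a fast spin alone avoids the issue, since it also reads low in the juice.

4. React the other portion uncleared, also in triplicate, and use the same type of membrane just before reading. The particles are then present during the reaction but cannot scatter light in the cuvette.

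5. Filter standards and reagent blanks at the same stage as their samples, to match membrane exposure. Include sample blanks without colour reagent to account for seaweed pigments.

6. Read at 760 nm and compare the blank-corrected values for each season. This shows whether order affects the result, although it cannot establish that a higher result is more accurate.

7. If the orders agree, adopt the faster. If early clarification reads lower, react all survey extracts uncleared. Avoid an average correction, which would conceal any seasonal change in the gap.

8. If filtering last proves too slow, clarify every sample identically and report the seasonal pattern as that of clarified extract. Until the comparison is complete, react first and filter immediately before reading.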